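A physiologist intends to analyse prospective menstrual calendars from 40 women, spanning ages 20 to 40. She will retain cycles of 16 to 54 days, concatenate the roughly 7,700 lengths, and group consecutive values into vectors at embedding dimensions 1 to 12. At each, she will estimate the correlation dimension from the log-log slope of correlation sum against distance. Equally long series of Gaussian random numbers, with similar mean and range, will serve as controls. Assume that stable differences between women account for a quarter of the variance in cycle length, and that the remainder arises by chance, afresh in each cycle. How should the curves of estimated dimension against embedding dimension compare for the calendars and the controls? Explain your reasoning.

I'll start with the controls. Independent Gaussian values fill every available dimension, so their estimated dimension should rise with embedding dimension m. It will fall somewhat short at high m, because 7,700 points cannot sample very small distances there.

The calendars have extra structure, and I wonder whether it could mimic low-dimensional dynamics. Each woman contributes about 190 cycles, so nearly every vector comes from one woman and has her mean added to all its coordinates. That gives 40 noise clouds centred along the main diagonal. With total variance set to one, the variance along that diagonal is 0.75 + 0.25m, and in every perpendicular direction it is 0.75. Even at m = 12, the combined cloud is only about 2.2 times as long as it is wide, and it still fills all twelve dimensions.

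How much would that change the slope? At small distances, stretching one axis mainly multiplies the correlation sum by a constant, leaving its log-log slope almost unchanged. Comparing slopes at the same small fraction of pairs, I roughly estimate a deficit of a few tenths of a dimension at most. A low plateau would require differences between women to dwarf the variation within them, whereas here the variation within women is three times larger in variance.

I also need to consider the distances used for fitting. Calendar lengths are whole days, so radii near or below one day give ties and steps, and matching ranges need not match standard deviations. Rounding the controls and fitting above those steps, over comparable correlation sums, keeps the comparison fair.

I therefore expect the two curves to lie close together, both climbing through dimension 12 without a plateau and both bending below the identity line at higher dimensions. The calendars may sit slightly lower, but stable differences of this size should not produce a marked separation or the appearance of a low-dimensional attractor.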